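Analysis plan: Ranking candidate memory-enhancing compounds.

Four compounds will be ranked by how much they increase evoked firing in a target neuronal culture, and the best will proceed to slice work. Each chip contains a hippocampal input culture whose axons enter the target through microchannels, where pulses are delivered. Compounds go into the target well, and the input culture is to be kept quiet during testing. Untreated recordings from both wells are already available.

Each target count reflects the stimulated volley plus any input-side burst ignited by backward spikes. Removing those bursts with tetrodotoxin risks disabling the stimulated axons too, making every compound appear ineffective.

We will instead apply 50 µM each of CPP and CNQX to the input well, blocking excitatory synapses while preserving conduction, with the target fluid 2 mm higher. After 20 minutes, chips must show no evoked input bursts and a retained target response. Only then will compounds be added and ranked by their sham-corrected change in spikes 10–300 ms after stimulation.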